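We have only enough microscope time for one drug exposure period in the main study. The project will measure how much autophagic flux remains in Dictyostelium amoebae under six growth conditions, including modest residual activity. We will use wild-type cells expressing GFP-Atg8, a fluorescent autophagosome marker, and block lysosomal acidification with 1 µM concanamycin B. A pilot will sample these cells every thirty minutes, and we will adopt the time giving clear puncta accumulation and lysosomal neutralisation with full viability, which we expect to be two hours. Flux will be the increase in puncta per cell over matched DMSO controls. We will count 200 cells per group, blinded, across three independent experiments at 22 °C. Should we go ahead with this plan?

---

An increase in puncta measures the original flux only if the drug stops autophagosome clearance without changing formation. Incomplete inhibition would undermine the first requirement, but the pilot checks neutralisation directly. Viability, however, shows only that cells survive, and DMSO controls account only for the solvent. Neither establishes that the additional spots depend on autophagy. Concanamycin disrupts acidic compartments throughout the cell, and GFP-Atg8 can label aggregates or other membranes. Because the project seeks modest residual activity, a slight drug effect on those structures could be mistaken for the result itself. In wild-type cells alone, the two would look alike.

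Whether this happens within two hours is a matter of experimental measurement rather than something the design reveals. Limited evidence suggests that autophagy-deficient Dictyostelium do begin to show small changes in counts at about that point, so the usable window may be narrow.

The pilot should therefore be extended before the main study. Run an atg1 knockout with the same reporter alongside wild type in each condition, and adopt one exposure giving reproducible wild-type accumulation before the knockout departs from its own DMSO control. Accept partial inhibition, and change dose or inhibitor if no such time exists. The need for this calibration is clear, although the artefact's size remains uncertain.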